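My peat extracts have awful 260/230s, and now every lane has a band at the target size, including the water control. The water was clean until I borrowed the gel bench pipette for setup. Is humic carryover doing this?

No, humics inhibit PCR and wouldn't put a band in your water control. This is almost certainly PCR product carried over on the gel bench pipette, which handles concentrated amplicon every time someone loads a gel. Treat that run as uninterpretable, including the sample lanes.

1. Return the pipette and set up away from the gel area with clean pipettes, filter tips and fresh gloves. Filter tips alone won't make the borrowed one safe.
2. Discard the water, primer dilutions and reagent aliquots used since you borrowed it, along with any open tips and tubes. Set aside any stocks it entered.
3. Wipe the bench and racks with freshly diluted 10% household bleach, leave it for ten minutes, and rinse with water. Ethanol doesn't destroy DNA.
4. Run three or four water controls with fresh reagents at your usual cycle number, since low-level contamination can miss a single tube.
5. If those are clean, rerun the samples with a water control and an extraction blank, adding the positive control last. If bands persist, replace the remaining stocks, starting with the primers, and try another bench.

The extracts themselves may now be contaminated if that pipette went into them. Use untouched aliquots if you have them. An extraction blank handled the same way is a useful check, but a clean one can't clear every tube, so re-extract any exposed samples whose results matter.

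The poor 260/230s are a separate issue, probably humics or leftover guanidine from the kit. They only need fixing if amplification suffers, which may become apparent once the contamination is gone. In that case, try 1:10 and 1:100 dilutions with BSA at 0.4 µg/µL, then an inhibitor removal column if needed. Spiking extract into a positive control will tell you whether a negative is due to inhibition.

From now on, keep reagents in single-use aliquots, so that another slip costs you only one tube.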